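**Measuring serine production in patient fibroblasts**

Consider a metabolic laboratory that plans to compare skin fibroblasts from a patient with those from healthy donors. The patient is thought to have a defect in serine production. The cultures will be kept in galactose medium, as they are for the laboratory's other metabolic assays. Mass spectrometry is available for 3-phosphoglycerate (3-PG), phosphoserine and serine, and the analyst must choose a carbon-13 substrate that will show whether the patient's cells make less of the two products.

The usual first choice is labeled glutamine, which the medium already contains in unlabeled form. However, it can deliver little label to 3-PG. In some galactose-grown cells, a brief glucose pulse labels this precursor better and reveals a block that growth on glucose conceals. Whether a given fibroblast line behaves this way must be tested.

Spike [U-¹³C₆]glucose into the existing medium, piloting the dose. For every line, measure pools and labeling without a pulse and after 10 and 30 minutes. Correct for natural abundance, and express labeling as M+3 divided by the sum of M+0 through M+3.

Two conditions decide the matter. First, 3-PG must label well and equally across lines; if it does not, adjust dose or time. Second, product labeling must agree with the unpulsed pools, as when weak phosphoserine labeling accompanies depleted phosphoserine. If pool differences fade or contradict the labeling, try shorter pulses or glutamine. When both conditions hold, use the pulse to compare the patient with the donors.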